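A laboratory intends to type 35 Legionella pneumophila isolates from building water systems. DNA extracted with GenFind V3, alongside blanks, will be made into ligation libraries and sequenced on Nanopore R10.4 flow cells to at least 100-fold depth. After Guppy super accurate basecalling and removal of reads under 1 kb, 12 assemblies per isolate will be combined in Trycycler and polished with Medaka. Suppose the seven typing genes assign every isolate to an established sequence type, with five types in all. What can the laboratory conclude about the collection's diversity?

The useful test is whether anything between colony and allele call could invent a type or merge two. Extraction and ligation lose some DNA, but have no reason to lose these seven chromosomal loci selectively. The 1 kb filter discards short fragments and perhaps some small plasmid reads, while leaving ample chromosomal coverage. Contaminating DNA would have to rival the isolate's own to change a consensus, which is unlikely with cultured material and clean blanks.

Basecalling is where a base could turn into something else. Random errors are outvoted at 100-fold depth, but systematic ones at homopolymers or methylated motifs can survive Trycycler and Medaka, because all twelve assemblies draw on the same read set. However, the typing targets total only about 3 kb. Even at a rough figure of tens of residual errors in a 3.4 Mb genome, you would expect only a few hundredths of an error per isolate in those targets. An error would also usually create an unrecognised allele or profile. To mislead you here, it would have to produce exactly another known allele in a combination that is itself an established type. With all 35 assigned, that is unlikely, and short-read correction is not needed for this conclusion.

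At allele calling, mompS deserves a thought because it is commonly duplicated and the copies can differ. Long reads span the region and keep them separate, so you just need the caller to select the copy defined by the scheme's primers.

You can conclude that the collection contains five established sequence types and report their frequencies and distribution among buildings. The final number leaves out the rest of the genome, so it means at least five distinguishable lineages. Isolates sharing a type need not be one strain or share a source, and resolving that would take core-genome comparison of your assemblies.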